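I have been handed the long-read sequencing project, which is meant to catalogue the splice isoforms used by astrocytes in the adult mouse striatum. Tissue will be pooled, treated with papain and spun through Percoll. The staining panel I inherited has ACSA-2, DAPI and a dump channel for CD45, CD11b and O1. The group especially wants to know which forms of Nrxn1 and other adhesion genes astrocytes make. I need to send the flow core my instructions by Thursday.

The natural first move is to request everything above the fluorescence-minus-one control, since I want plenty of RNA. But that would include ACSA-2-intermediate events, which in whole brain carry neuronal as well as endothelial transcripts. A neuronal Nrxn1 isoform would then enter my catalogue as astrocytic. I cannot count on neurons dying, because their fragments may lack nuclei and slip through the DAPI gate, and my dump channel ignores them.

I will therefore ask for live, dump-negative singlets split into high and intermediate gates, with the boundary guided by their different forward and side scatter. Only the high gate goes into libraries. If yield is short, I will pool more tissue.

The evidence is thin and does not cover striatum specifically, so I need a pilot. I will compare high-only, high-plus-intermediate and unsorted RNA by qPCR for Slc1a2, Snap25, Syt1 and Pecam1, tightening the gate until the last three are very low. My methods section should also say that isoforms confined to dim astrocytes could be missed.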